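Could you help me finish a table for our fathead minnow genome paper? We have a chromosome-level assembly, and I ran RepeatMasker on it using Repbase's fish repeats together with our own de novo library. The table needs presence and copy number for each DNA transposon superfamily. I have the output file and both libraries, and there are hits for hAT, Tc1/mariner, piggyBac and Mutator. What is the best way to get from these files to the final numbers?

Each hit arises when a stretch of your assembly resembles a library consensus, whose label RepeatMasker simply copies. One wrong label therefore misassigns a whole family, however strictly you filter. Repbase's zebrafish Mutator entries have lacked transposase support, and your de novo library may have inherited their names, so check your release before summing.

Pull out every consensus with hits and translate it in six frames. Compare the translations with trusted transposases, including diverse Mutator-like elements and their hAT and P relatives. Keep the tested entries out of that reference set.

The deciding step is to profile-align each candidate to its superfamily's curated DDE catalytic domain. All three catalytic residues and the conserved blocks around them should line up. Settle doubtful but alignable cases with a maximum-likelihood tree. A family without the domain qualifies only if termini and target site duplications tie it to a validated one.

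Run tBLASTn on the assembly for missed families and vet those too. Then count what passed. If no Mutator family does, enter "none confirmed" and footnote the raw total. That wording allows for elements too decayed to recognise.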